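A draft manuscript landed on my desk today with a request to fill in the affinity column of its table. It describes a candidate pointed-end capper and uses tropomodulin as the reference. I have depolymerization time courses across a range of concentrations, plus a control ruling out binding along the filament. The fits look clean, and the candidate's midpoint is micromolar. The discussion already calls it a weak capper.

These traces come from diluting barbed-end-capped filaments below about 0.6 µM actin, where pointed ends shed subunits. Their midpoint therefore tells me how much protein slows shedding. The side-binding control doesn't turn that into a dissociation constant. A protein might obstruct arrivals without securing the last subunits, or favor growing ends over ADP ends. Neither mechanism is settled, but growth can be upward of a hundred times more sensitive, enough to overtake tropomodulin.

So I need another experiment before "weak" stays in. I'll request capped seeds, preincubated with candidate or reference, then given 2 µM actin with 8% pyrene label. The series must reach low nanomolar and straddle the midpoint. I'll normalize starting slopes to the zero-dose sample and fit 1 − A·c/(K + c), taking c as dose, A as maximal inhibition and K as midpoint.

The table gets two columns: an apparent dissociation constant from elongation and a half-maximal inhibitory concentration from depolymerization. True affinity awaits a binding assay. With only one family's in vitro behavior as precedent, "weak" may yet survive.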